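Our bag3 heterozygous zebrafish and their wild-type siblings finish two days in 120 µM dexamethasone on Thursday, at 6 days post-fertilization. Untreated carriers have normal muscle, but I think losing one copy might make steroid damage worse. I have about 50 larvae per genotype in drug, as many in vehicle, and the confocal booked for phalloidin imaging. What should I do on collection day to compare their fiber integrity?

On Thursday, let half of each group swim at 39 °C for an hour, leaving half at 28.5 °C. Add tricaine only afterward, then fix immediately. Without this challenge, both genotypes may look normal, probably because resting larvae barely strain their weakened fibers. Check that carriers swim as much as siblings, and count detachments blind. The conditions are only provisional, so try spare larvae first: treated wild types should show mild damage and vehicle controls almost none. Describe any difference as susceptibility to detachment under heat challenge.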